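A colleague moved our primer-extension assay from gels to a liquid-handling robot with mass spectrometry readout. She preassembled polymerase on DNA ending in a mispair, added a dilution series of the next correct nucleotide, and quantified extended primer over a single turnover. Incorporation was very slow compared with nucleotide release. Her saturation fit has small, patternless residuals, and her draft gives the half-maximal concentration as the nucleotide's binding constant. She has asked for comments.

The rates may be excellent, but the spectrometer counts product and cannot show when the active site is occupied. Despite fast release and tidy residuals, the half-maximal concentration can overshoot the net Kd by about an order of magnitude. One explanation is that another nucleotide binds loosely and stimulates the reaction. That idea rests on modelling of a single enzyme and mispair, so she should check her own system.

The most useful addition is an equilibrium titration using polymerase with a functionally harmless fingers-domain dye and excess dideoxy-terminated DNA. She should begin well below her kinetic midpoint and correct for dilution and inner-filter absorption.

Because the missing hydroxyl may itself shift binding, she should also record stopped-flow traces with both primer types and confirm release with a nucleotide trap. One model should then be fitted to those raw signals and to product time courses from matching conditions. A nucleotide-stimulated pathway belongs in it only if simpler schemes fail. Until then, the draft should label her value Km and make no claim about affinity.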